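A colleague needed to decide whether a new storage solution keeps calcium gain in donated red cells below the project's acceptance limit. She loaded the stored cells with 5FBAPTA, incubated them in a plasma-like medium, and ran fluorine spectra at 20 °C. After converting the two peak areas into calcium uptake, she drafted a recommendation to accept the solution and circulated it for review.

Acceptance should wait, because this analysis errs toward passing. Perhaps a third of the chelated calcium is invisible at 20 °C, apparently held in a protein–chelator complex. She should wash the incubated cells in calcium-free saline, freeze and thaw them, and remeasure at 37 °C. The wide resonance near 7.3 ppm belongs with the bound one at 5.8 ppm. Their combined share of all three areas, multiplied by total chelator, gives the calcium whose increase must meet the limit. The hidden share is too uncertain for a fixed correction to settle the decision.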